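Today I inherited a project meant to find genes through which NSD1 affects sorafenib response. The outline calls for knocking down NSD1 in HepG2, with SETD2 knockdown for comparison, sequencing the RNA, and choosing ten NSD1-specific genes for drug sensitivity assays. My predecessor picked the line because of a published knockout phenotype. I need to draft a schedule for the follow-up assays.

All ten candidates depend on there being NSD1 to deplete. In HepG2 its RNA sits at around one percent of TBP or lower, so I could spend months chasing off-target hits and noise, whatever has been published. Week one therefore goes to RT-qPCR and westerns for both targets in our cells, with a positive line and a minus-RT control. If a band of NSD1's size shows up and the siRNA removes it, I'll commit the libraries. If NSD1 is undetectable, I'll move the project to a liver line where I can demonstrate it.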